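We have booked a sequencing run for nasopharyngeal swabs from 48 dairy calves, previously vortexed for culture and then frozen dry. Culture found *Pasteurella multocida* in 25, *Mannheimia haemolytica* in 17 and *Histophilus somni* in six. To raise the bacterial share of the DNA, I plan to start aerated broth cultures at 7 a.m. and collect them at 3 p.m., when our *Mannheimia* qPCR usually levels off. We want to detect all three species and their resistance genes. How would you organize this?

Budget for a 9 p.m. harvest. *Mannheimia* plateaus near eight hours and total 16S near ten, but your other two targets tend to peak around fourteen. Even *H. somni*, normally given CO₂ and supplements, can increase in aerated swab cultures, and an afternoon harvest could understate it severalfold. These times are provisional, so establish yours first.

1. Place known positives and negatives for each species individually in 14 mL of BHI with 1% glucose. Stir vigorously at 35°C under air-permeable seals.
2. Pellet 1 mL initially, then every two hours from hour 8 through at least hour 16.
3. Run the three specific assays and 16S on equal DNA inputs.
4. Plot each species by its original culture result, since negatives could conceal the rise in your six *H. somni* carriers.
5. Adopt the hour when the three positive curves are jointly highest and distinct from the negatives.

Before trusting a missing resistance gene, check coverage by dividing assigned bases by genome size. Validate each species' read cutoff on other swabs, and do not infer original abundance from these cultures.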